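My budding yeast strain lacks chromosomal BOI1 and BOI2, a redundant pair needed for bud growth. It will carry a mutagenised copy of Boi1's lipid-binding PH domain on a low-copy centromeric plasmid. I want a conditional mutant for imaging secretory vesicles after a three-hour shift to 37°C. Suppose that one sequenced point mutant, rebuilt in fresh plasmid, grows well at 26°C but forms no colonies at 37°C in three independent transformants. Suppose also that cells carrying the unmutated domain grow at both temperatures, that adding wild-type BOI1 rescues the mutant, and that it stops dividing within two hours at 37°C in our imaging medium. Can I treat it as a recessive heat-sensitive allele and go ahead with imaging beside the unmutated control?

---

The images will show vesicles in cells held at 37°C for three hours, so any difference needs to trace back to the altered PH domain. The first alternative is a stray mutation picked up during mutagenesis or transformation. Rebuilding the sequenced change in fresh plasmid leaves behind anything on the old backbone, and three independent transformants are very unlikely to share a new chromosomal defect. Rescue by BOI1 also ties the failure to Boi function and shows that the mutant protein does not override the normal one, which is what recessive means here.

Could the isolated domain simply be too weak a substitute for two whole proteins in the heat? If so, cells carrying the unmutated domain would fail at 37°C too, and they grow. That same strain will experience the general heat response during the shift, so it accounts for vesicle changes caused by warming alone.

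Centromeric plasmids vary somewhat in copy number and are occasionally lost. However, with both chromosomal genes deleted, a cell that loses the plasmid cannot keep proliferating, so such cells should stay a small minority in both cultures. Extra copies might soften the defect in some cells, but the absence of colonies shows that they offer no ready escape.

That leaves timing, since failure to form a colony over several days need not mean that anything has happened by three hours. A protein that lost function slowly, or only on agar, could look normal under the microscope. Here, though, division stops within two hours in the imaging medium itself, so the defect is established at least an hour before the pictures are taken. Whether the domain unfolds, is degraded or stops binding lipid does not affect its classification.

I am confident that, given these results, you can treat it as a recessive heat-sensitive allele. Go ahead with the three-hour shift and image it beside the unmutated control as planned.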